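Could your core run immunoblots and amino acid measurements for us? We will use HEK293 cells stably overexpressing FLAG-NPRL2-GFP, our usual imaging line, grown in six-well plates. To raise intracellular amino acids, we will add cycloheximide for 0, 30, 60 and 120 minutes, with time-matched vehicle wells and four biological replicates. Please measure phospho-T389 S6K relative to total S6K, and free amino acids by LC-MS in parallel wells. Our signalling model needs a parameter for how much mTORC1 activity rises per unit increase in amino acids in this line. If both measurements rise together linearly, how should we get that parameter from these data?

I want a sense of how quickly the free pools should respond. Cells hold roughly a mole of protein-bound residues per litre and synthesize a few percent of that each hour. For leucine, that means a few millimolar per hour flowing through a free pool of around one millimolar or less. Cycloheximide could therefore raise it appreciably within 30 minutes, although exchange with the medium will limit the rise. S6K phosphorylation responds within minutes, so it should keep pace with this sampling.

I wonder about the NPRL2 construct, because GATOR1 is part of amino acid sensing. But the parameter is explicitly for this line, so overexpression belongs to the system being measured. Saturation in full medium could flatten the response, though a linear rise would argue against that. Total S6K should be stable enough over two hours to serve as the denominator.

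What else runs out when synthesis stops? Short-lived proteins do, including the mTORC1 inhibitor REDD1, whose half-life is minutes. Taking ten minutes, only an eighth would remain at the first treated time point, and slower regulators would keep declining afterward. That could raise phospho-T389 independently of amino acids, or change the sensitivity to them. I don't know how much it contributes here. Vehicle wells retain those proteins, and replication only makes the combined effect more precise. Since both measurements follow time in drug, even an excellent straight line cannot separate the causes. I need amino acids to vary while translation continues.

I would not use the cycloheximide slope, because it risks crediting amino acids with the effects of inhibitor loss. I'm confident these data cannot separate the two, though unsure of the bias's size. Instead, titrate medium amino acids around normal levels without cycloheximide, harvest at 30 minutes, and take the parameter from the slope of phospho-T389/total S6K against measured intracellular amino acids.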